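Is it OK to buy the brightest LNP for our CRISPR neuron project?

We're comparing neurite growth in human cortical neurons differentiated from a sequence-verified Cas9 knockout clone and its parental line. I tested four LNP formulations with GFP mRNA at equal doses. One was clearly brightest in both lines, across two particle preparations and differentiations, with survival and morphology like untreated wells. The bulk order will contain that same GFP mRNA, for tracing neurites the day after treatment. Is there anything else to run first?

Go ahead and order the brightest formulation. Your screen measured the job these particles will do, which is to make your neurons fluorescent with that particular mRNA.

Brightness becomes an unreliable guide when people choose a particle with GFP and then fill it with Cas9 mRNA and guide RNA. Editing requires a much longer transcript and a small guide to function together, and the formulations can change places despite a large fluorescence gap. In that situation, you would keep the dimmer ones and compare indels before buying.

Your knockout is already present in the clone, and the purchased particles will hold the same RNA you tested. There is no change of cargo to upset the ranking, and an editing comparison would tell you nothing useful about labeling. You have also checked cell health in both lines and repeated the result with independent batches.

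Use the dose you tested, apply it equally to both genotypes, and set the exposure so that fine neurites are visible. Revisit the choice if you later load a different cargo.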